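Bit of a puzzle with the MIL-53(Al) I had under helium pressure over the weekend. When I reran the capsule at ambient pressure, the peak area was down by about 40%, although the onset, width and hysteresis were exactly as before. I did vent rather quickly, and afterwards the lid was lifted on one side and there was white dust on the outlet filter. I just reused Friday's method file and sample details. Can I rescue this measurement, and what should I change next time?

Yes, you can probably rescue it. Fast venting almost certainly lifted the lid and blew out about 40% of the powder, while the software still divided by Friday's mass. The unchanged onset, width and hysteresis indicate that what remains is fine.

Reweigh the capsule, subtract the empty capsule and lid mass, and reprocess. Without a recorded tare, empty, clean and weigh the capsule after your last run. MIL-53(Al) takes up water quickly, so match Friday's hydration state when weighing. A mass near 60% of the original confirms the explanation.

If the mass is unreliable or doesn't account for the drop, keep the transition temperatures and repeat the enthalpy on a fresh loading. Scaling to Friday's area would be circular. Data collected before venting should still be valid with the original mass.

For next time, I would make these changes:

- Vent in stages, starting at around 10 to 20 bar per minute and slowing for the last 50 bar, where the gas expands most.
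- Use a pinholed lid, with a little quartz wool above the powder, so helium can escape.
- Weigh the capsule before and after each run, and update the sample details.

Before the next experiment, clean the cell, replace the outlet filter and check for leaks, since powder on a valve seat can stop it sealing.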